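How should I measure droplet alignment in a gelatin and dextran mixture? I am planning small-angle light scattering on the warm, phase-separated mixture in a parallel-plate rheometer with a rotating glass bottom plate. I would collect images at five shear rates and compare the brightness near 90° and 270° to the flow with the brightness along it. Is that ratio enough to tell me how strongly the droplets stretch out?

**Best answer:** Streaks near 90° and 270° can come from the fixture or light path alone, appearing and vanishing as the bottom plate rotates. Your ratio would count them as stretched droplets, and a lone background frame could miss them.

Photograph the unloaded cell all the way around a turn, leaving beam position, polarizers, exposure and gain as they will be for the mixture. What comes next depends on those frames.

If they are all clear, go ahead. A streak that survives cleaning and reloading and follows shear reproducibly can stay in your ratio as structure.

If some are streaked, see whether cleaning the optics or imaging at a clear plate position helps. Repeat the empty turn, then rerun one mixture and look for a change in its pattern.

If the streaks will not go, you can mask their sectors, taking the widths from the empty frames. Hold that mask and the scattering-vector band constant over all five rates, and list the angles removed. Real droplet signal there is lost too, so in that case drop your ratio and report only features outside the mask.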